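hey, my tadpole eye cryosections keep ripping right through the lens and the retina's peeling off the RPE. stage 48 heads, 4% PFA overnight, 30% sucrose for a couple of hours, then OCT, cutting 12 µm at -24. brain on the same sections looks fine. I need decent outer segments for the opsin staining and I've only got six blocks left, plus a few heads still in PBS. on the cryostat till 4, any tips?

Most likely the lens is too hard at -24, and the short sucrose step left the eye underprotected. Overnight fixation adds to the hardness. For today, work on one block:

1. Warm to about -18 and let the block equilibrate for 20 to 30 minutes.
2. Use a fresh stretch of blade and cut slowly at 16 to 18 µm.
3. Rotate the block so the blade meets the lens last, keeping fragments out of the retina.
4. If it still shatters, warm the face briefly with a gloved thumb, with the blade guarded. If that helps, go another two degrees warmer.
5. Collect on charged slides, dry for an hour and wash gently. Keep sections that miss the lens, since they're fine for opsin.

Check a section before staining. If the lens now cuts but the retina is still detached, the gap probably arose before sectioning. Use stretches where the outer segments remain intact, and if there are none, save the other five blocks.

Start the PBS heads today in 15% sucrose until they sink, then 30% overnight at 4°C. Give them an hour in 1:1 sucrose and OCT before embedding and freezing quickly on dry ice. Nicking the cornea first helps infiltration, but pulling the lens risks detaching the retina. For future batches, fix for about two hours at room temperature.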